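Dear student,

A microscopist would naturally assume that every inhibitory synapse shows gephyrin, the customary marker protein. Yet small terminals often lack a detectable amount, so requiring it lowers the count and makes synapses seem larger than they are. A rule fitted to conspicuous examples loses the modest ones. Now to your plan.

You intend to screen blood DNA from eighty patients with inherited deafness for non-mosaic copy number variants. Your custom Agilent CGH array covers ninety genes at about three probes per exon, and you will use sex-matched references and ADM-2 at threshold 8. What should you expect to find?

Your threshold also demands something that real cases can lack, so its misses will cluster. The score is your gephyrin, and single-exon variants are your small terminals. Because it grows with the square root of probe count, short variants often barely clear 6, while long, shallow artifacts can pass 8. Expect a list biased towards large events, missing perhaps half the true calls, and scarcely more reliable.

The microscopist needs another stain, but you need only different analysis. Call at 6 with Fuzzy Zero off, keeping intervals of two or more probes with absolute mean log2 ratios above 0.3. Require a third of the probes, and two in a three-probe call, to reach +0.5 or −0.8. Then inspect every profile and confirm reportable variants by qPCR.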